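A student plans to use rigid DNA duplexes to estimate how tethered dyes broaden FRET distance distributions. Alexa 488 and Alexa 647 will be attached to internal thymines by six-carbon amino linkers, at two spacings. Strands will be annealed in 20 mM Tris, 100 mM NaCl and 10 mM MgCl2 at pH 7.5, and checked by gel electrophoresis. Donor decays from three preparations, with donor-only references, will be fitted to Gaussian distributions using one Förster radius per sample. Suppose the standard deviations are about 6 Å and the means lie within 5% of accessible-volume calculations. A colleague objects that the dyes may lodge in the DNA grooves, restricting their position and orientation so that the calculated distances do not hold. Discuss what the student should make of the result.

Picture what each dye experiences. After annealing, it hangs from a thymine into the major groove on a flexible tether, beside a duplex that stays stable through dilution and measurement in this buffer. Both dyes are negatively charged, so the backbone tends to repel them. Magnesium screens that repulsion and allows brief contacts, but these sulfonated dyes should spend much of their time swinging through water.

To invalidate the distances, lodging would have to hold a substantial fraction in displaced positions or unfavourable orientations throughout the donor's few nanoseconds of excitation. That would tend to shift the means or broaden the distributions markedly. You instead have agreement within 5% at two spacings, and widths that the linkers readily explain. Accidental cancellation at both spacings is unlikely, although time-resolved anisotropy could test for residual sticking.

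The dyes also move somewhat while excited, narrowing the apparent distribution, while incomplete orientational averaging can broaden it. Neither is likely to change its overall scale.

The student should accept the result as support for the accessible-volume model, with tethered dyes contributing an apparent spread of about 6 Å. Your colleague's mechanism is possible, but nothing here suggests it is large enough to undermine the distances.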